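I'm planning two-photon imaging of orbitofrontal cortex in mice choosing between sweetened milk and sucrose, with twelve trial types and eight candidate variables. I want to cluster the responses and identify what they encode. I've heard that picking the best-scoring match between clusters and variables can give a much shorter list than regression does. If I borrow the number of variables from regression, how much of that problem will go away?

Possibly all of the disagreement, though that wouldn't prove the number right. In macaque orbitofrontal juice-choice data, maximising adjusted mutual information (AMI), with two-cluster solutions excluded, selects about half as many variables as regression, and different ones. Given regression's count, the methods agree. But their pooling, stopping rules and possibly windows differ, and the true count is unknown, so I can't say how much error borrowing removes. For mouse imaging, this is a reason to check.

Centre your trial-type averages and candidates, scale them to unit length, mirror the responses and run spherical k-means. For each subset, assign responses to the nearest signed variable and compute AMI against the clusters. Ignore two-cluster peaks. Separately, add regression variables while each explains at least another 5% of responses.

Then plant known variables in simulated responses matching your trial types, correlations, imaging noise and session variability, and run both methods. If AMI undercounts, try regression's count first. If it recovers the count, take a low real peak seriously and compare both methods within one window. Either way, publish the best subset at every size.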